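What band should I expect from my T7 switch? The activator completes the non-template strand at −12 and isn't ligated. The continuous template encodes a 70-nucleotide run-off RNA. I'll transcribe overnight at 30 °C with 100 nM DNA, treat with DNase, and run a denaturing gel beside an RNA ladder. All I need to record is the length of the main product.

Leftover oligos can confuse a gel like this, but your DNase step removes them.

You do have a break within the site that the enzyme recognises, and the choice of broken strand can affect how often it gets started, possibly through weaker binding. For T7 at 30 °C, a non-template nick at −12 roughly doubles response times, whereas a template nick performs close to intact. Yours is the slower arrangement.

For that to mislead you, however, your answer would have to depend on how quickly RNA accumulates. You are asking only about length, which is set by the start site and the end of the template, and the nick moves neither.

Run the experiment as planned. Expect a main band at about 70 nucleotides, perhaps with the extra base or two that T7 commonly adds.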